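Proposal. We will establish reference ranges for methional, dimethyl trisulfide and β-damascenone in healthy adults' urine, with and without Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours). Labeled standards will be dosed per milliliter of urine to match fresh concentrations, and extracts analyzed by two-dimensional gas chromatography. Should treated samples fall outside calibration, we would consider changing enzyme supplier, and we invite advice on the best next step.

Review. Both the dosing and the fallback assume that a properly working treatment leaves these analytes nearly unchanged. I take it that this comes from their structures. Such arguments account for one expected reaction, whereas a natural mixture may contain precursors that no one has catalogued. They can therefore underestimate the yield severely.

None of your three targets has an obvious conjugation site, yet I would expect most treated samples to run above the curve. You would blame the supplier for ordinary behavior, and excluding those samples would bias the reference ranges downward.

The next step, and preferably the first, is to base the spikes on observed release. Allow about 11-fold for methional, 16-fold for dimethyl trisulfide and 30-fold for damascenone, the last on particularly thin evidence. The origin of these increases is unknown, and a different enzyme would require establishing them afresh.

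Please prepare a separate mixture for treated aliquots, with each amount equal to the expected fresh concentration times urine volume times that compound's factor. Methional at 0.4 µg/L in 10 mL, for example, needs 44 ng. Add the mixture after incubation and calibrate analyte-to-standard ratios from 1:5 to 5:1. Pilot several individual urines, adjust toward 1:1, and budget for rerunning unusually high or low donors with different spikes.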